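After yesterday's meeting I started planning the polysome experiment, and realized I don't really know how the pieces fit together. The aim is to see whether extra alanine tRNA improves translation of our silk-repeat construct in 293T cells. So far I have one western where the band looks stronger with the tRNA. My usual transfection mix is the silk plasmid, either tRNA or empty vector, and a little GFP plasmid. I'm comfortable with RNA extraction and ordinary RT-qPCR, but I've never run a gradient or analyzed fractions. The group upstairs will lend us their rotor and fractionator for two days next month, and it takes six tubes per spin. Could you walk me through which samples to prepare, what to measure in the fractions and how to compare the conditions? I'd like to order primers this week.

You are testing whether the tRNA changes how many ribosomes sit on silk mRNA. I would fill the six tubes with three independent pairs of tRNA and empty vector transfections, using day one to practice on spare lysate.

- Prepare one 10 cm dish per sample, about 70% confluent at harvest. Lyse cold with 100 µg/ml cycloheximide, magnesium and RNase inhibitor, then clear and freeze at -80 °C. Save 10% for input RNA and a western.
- Load equal A260 units on 10 to 50% sucrose gradients. For an SW41, spin at 36,000 rpm for two hours at 4 °C.
- Collect about 12 fractions and add equal luciferase spike-in RNA to each before extraction to correct for recovery. Treat with DNase and reverse transcribe equal volumes, including no-RT controls.
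- Order primers for a nonrepetitive part of silk, GFP, ACTB and the spike-in.

Plot each spike-corrected fraction as a percentage of that transcript's total, then compare the heavy polysome share across pairs. A silk shift without an ACTB shift suggests a selective effect.

Treat GFP as another outcome, and normalize westerns to total protein. Supplying a scarce tRNA can boost even a codon-optimized reporter with few matching codons. Your alanine tRNA may not, so check beforehand by titrating it with GFP and no silk plasmid.

Relieving slow elongation can move silk into lighter fractions, because ribosomes finish sooner, so interpret shifts alongside protein per input mRNA (normalized to ACTB). If time allows, run an EDTA-treated lysate, in which ribosome-bound silk mRNA should move toward the top.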